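An immunologist would naturally assume that T cells with no engineered tumor receptor cure few mice. Yet unexpanded human cells, injected where a tumor under the skin has been almost entirely removed, can clear the remainder, possibly through sheer numbers. The receptor has little left to improve.

A pharmacologist likewise expects injected vancomycin to spare a rat's gut bacteria. But repeated abdominal injections lower bacteria-related metabolites much as oral doses do, possibly by delivery through bile. Both controls do some of the treatment's work, so the difference shrinks.

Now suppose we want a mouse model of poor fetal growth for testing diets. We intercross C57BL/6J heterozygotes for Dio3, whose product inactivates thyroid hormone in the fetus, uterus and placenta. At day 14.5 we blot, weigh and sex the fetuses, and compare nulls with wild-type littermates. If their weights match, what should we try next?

Ask what our controls share with our mutants. Whatever affects both disappears on subtraction. Like the injected rats, the wild-type fetuses are only assumed to be spared: they have a mutant mother and mutant neighbors, which probably alters their hormone exposure. In this cross, at this age, every genotype runs light, and some wild types have palate or heart defects. We could discard the very model we wanted.

So change the baseline, because littermates can hide this phenotype. Alongside the intercrosses, mate wild type to wild type, using breeders from the same colony matched for age and parity. Keep the two wild-type groups separate, and compare between crosses as well as within litters, with the dam as the replicate between crosses. Analyze any later age separately, since by day 18.5 intercross fetuses are the heavier ones.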